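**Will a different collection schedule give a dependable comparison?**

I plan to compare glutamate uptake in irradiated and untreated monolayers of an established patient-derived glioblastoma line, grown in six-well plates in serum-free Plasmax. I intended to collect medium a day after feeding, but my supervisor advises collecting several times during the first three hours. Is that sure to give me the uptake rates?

Yes, provided the samples catch a roughly linear decline while glutamate is still well above the detection limit. The support for this schedule is bench experience, without a head-to-head test against endpoint rates.

Your original schedule can hide a radiation effect entirely. Such monolayers use up the roughly 100 µM supply within about 3 hours, probably leaving some 21 hours near zero. Both groups then return the amount you fed them, and dividing by a day makes their rates about eightfold too low, or worse.

Clearance is not equally fast in every lab, so run a pilot under your normal plating and feeding conditions. Measure both groups at 0, 1, 3 and 24 hours, including cell-free wells with the same coating. A steady fall with plenty left permits your original endpoint, while a plateau or late exhaustion calls for extra points.

If the cells empty the medium quickly, sample at 0, 20, 40, 60 and 120 minutes, or sooner if needed. Report rates from exhausted samples as lower bounds. Fit the straight portion, correct for cell-free change, multiply by volume and compare the groups per milligram of protein.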